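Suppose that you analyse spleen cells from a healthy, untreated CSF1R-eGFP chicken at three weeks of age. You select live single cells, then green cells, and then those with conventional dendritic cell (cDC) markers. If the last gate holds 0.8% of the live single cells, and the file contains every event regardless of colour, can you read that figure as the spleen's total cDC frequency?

Nested gates count only cells that pass every step, and some cDCs in these spleens have little or no green signal. Let T be the total cDC frequency and f the fraction failing the green gate. Then:

0.8% = T × (1 − f).

At this age f can be about a fifth, but it cannot be seen from inside the gate, so T needs measuring directly. Select FLT3-high XCR1-positive cells from all live singlets, then split them by eGFP:

T = (green cDCs + non-green cDCs) / live singlets.

Read 0.8% as reporter-positive cDCs only, and regate for the total.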